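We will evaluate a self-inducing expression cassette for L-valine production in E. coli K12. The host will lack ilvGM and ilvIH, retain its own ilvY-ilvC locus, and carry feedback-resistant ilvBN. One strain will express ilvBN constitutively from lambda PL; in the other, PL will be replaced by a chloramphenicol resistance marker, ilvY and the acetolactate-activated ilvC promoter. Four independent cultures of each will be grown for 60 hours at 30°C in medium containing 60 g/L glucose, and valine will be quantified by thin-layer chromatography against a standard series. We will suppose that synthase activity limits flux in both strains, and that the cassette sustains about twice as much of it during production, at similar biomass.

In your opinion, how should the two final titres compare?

Let's start with the spot on the plate. With the usual ninhydrin stain, it reports amino acid accumulated over 60 hours at valine's position. Other amino acids could add to it if poorly resolved, and overloading could compress a difference. But valine should dominate in these producers, and with a suitable solvent and samples diluted into the standard range, we can readily see a twofold change.

Now suppose the feedback loop did nothing. Could the second ilvY copy raise valine anyway? IlvY needs an acetohydroxy acid to activate transcription, and it represses its own gene, which buffers dosage. It might raise native ilvC expression somewhat, but we've specified that synthase limits flux in both strains, so extra downstream enzyme buys little. Any effect on the cassette's promoter is already included in the doubled synthase activity. Without that doubling, we would expect similar spots.

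Finally, could glucose run out and equalise the titres? At one valine per glucose, 60 g/L allows about 39 g/L before we subtract growth and maintenance. The constitutive strain would need to make very roughly 15 g/L for that ceiling to squeeze a doubling, which is a lot for such a lightly engineered host and would sit poorly with synthase remaining limiting.

So we expect the self-inducing strain to finish clearly higher, at roughly twice the constitutive titre. The ratio may fall a little short if induction lags early on, but twice the limiting activity at similar biomass should give about twice the valine.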